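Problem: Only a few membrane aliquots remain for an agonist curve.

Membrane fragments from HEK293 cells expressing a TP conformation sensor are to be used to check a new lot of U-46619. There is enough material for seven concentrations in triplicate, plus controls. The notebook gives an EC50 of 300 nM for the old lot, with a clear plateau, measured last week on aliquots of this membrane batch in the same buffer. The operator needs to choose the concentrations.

Assessment: Centre the series on 300 nM in the ordinary way.

Extra headroom is needed when an EC50 from intact cells is used to plan work in disrupted ones. Prostanoid receptors can lose affinity on disruption, putting the membrane EC50 some 10 to 30 times higher even with a conformation sensor. That effect is not seen consistently across laboratories, so anyone making such a transfer should test both preparations together.

Here the reference value came from the very membranes being used. Any change caused by breaking the cells is already included in it. Multiplying it again would spend scarce material on the plateau and leave the foot of the curve poorly defined.

Procedure:

1. Thaw and handle the aliquots exactly as last week, keeping the buffer, temperature and amount of membrane per well the same.
2. Dilute the new lot to final concentrations of 10, 30, 100 and 300 nM and 1, 3 and 10 µM. For a Hill slope of one, these span about 3% to 97% of maximum. Keep the solvent constant.
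3. Use the control wells for vehicle and for the old lot at 300 nM and at a saturating concentration.
4. Read the baseline, add agonist and wait for a steady signal. Subtract the vehicle response.
5. Compare raw baselines and amplitudes with last week's records, and make sure the upper points flatten before normalizing.
6. Fit the curve and report the EC50 as a value for membrane fragments, giving the batch and agonist lot.

Interpretation: Accept the new lot if its EC50 and maximum fall within the assay's usual variation. If only the new lot looks weak, check its stock concentration and dilutions. If both lots look weak, check membrane storage and instrument settings.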